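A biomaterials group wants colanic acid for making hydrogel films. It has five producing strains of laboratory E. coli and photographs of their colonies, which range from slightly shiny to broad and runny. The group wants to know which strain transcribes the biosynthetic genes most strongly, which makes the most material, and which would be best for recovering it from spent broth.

Begin with how a colony becomes runny. Genes are transcribed, enzymes build polymer, and that polymer either stays on the cells or is released. Write the total as T = A + S, where A is cell-associated and S is shed. If f is the shed fraction, then S = fT.

Visible slime can mainly follow S. A large T with a small f can therefore look less impressive than a modest T with a large f. Moreover, T need not rise in proportion to transcription. Photographs thus cannot rank expression, and a slightly shiny strain could lead by a wide margin. Each quantity needs its own measurement.

1. Because conditions affect all of them, match the broth and temperature to the plates, and sample exponential and stationary cultures.
2. Because anchored polymer can keep cells suspended, spin 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by its initial value. A high ratio means that a pellet would miss cells, so extract RNA from whole culture.
3. Obtain expression from *wza* RT-qPCR, with *rprA* as a second Rcs readout, normalized to 16S rRNA and then the parent.
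4. Obtain T by boiling whole culture for 15 minutes, clarifying, digesting nucleic acids and protein, and dialyzing. Assay fucose against standards with sulfuric acid and cysteine near 400 nm.
5. Obtain S by spinning unboiled culture at 15,000 × g for 30 minutes and processing only the clear top zone. Filters can retain free polymer and would understate S.
6. Calculate f = S/T and A = T − S.

Transcripts, T and S answer the group's three questions respectively. The link between shedding and appearance rests on few strains and compares broth with agar, so check it against the photographs without assuming an inverse ranking.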